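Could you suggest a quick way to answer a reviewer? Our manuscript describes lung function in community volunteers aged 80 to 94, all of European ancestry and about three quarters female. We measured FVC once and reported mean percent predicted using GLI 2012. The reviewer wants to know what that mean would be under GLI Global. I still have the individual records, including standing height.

Most people would first add a few points to the mean, reasoning that a pooled prediction must be lower than the European one. For your volunteers, that probably gets the direction wrong. GLI Global was refitted with group weights that stay constant over age, and its curve apparently absorbs the European dominance of the oldest data. At average height, its FVC exceeds the 2012 European value from around 78 in women and 91 in men.

1. Evaluate both equations for every volunteer and locate the crossovers by sex and height. Taller people cross earlier.
2. Multiply each existing score by the ratio of old to new prediction, then average. Expect the women to pull the mean down.
3. Compare 100 × [P(age) − P(age + 1)] / P(age) for the two predicted volumes, P, to show the reviewer the flatter decline.
4. Rescore with GLI 2012 Other, which preserves the original age trajectory, and present it alongside Global if your conclusion changes.

State that sparse reference data leave it uncertain which equation better represents healthy people this old.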